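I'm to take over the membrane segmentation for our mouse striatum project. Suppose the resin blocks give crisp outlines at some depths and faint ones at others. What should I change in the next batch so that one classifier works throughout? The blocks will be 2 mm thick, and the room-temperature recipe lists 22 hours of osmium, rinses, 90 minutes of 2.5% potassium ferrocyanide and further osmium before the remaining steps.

Blaming the classifier would overlook the ferrocyanide step, where 90 minutes can leave gradients at this thickness. Although that bath strips osmium from the surface inward, and very long soaks can destroy tissue, 17–22 hours followed by more osmium can give strong, uniform contrast.

Unless a validated protocol fits in full, I'll finish matching spare blocks that differ only in ferrocyanide time, from 1.5 to 24 hours, and compare rims and centres by electron microscopy. Weak centres mean confirming osmium penetration and trying longer. Pale rims mean checking the later osmium and trying shorter. I'll train on blocks where both look good.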